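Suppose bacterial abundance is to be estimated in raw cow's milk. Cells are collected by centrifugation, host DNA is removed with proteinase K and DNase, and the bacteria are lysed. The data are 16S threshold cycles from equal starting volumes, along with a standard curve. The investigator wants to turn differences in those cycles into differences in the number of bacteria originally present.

A hasty calculation would assign the whole Ct difference to bacterial numbers, although preparation also contributes. Let N be the starting 16S copies, f the fraction effectively available for amplification, and E the efficiency. At threshold, Nf(1 + E)^Ct is constant. For identical milk prepared two ways, N cancels:

f₁/f₂ = (1 + E)^(Ct₂ − Ct₁).

Spinning untreated milk packs cells into clotted casein, which probably obstructs proteinase K. Briefly treating that pellet with EDTA leaves Ct nearly two cycles later than adding EDTA beforehand. With E near 1, f is therefore three- to fourfold smaller. Calculating that enough chelator was supplied does not establish equal f, and a purified DNA standard curve cannot correct the difference.

It follows that the clot should be prevented in every sample. Add 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE to 45 mL milk, and only then spin at 13,000 × g for 20 minutes at 4 °C.

Evidence is sparse, and the gain could reflect recovery, amplification or both. Estimate your own ratio from split milk, diluting templates to check inhibition.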